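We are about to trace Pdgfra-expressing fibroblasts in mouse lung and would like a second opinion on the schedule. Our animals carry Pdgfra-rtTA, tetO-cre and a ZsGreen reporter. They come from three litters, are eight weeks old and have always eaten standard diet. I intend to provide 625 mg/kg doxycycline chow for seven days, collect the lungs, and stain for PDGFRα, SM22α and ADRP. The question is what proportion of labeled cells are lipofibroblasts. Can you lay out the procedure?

Your chow schedule is a sound way to do this. Dietary dosing can fall short when induction has to begin in newborns, whose only supply is milk that probably contains too little doxycycline. Such pups are injected directly. At eight weeks, your mice eat the pellets themselves, so that concern does not apply and you can proceed as planned.

1. Assign some mice of the same genotype to stay on standard diet in separate cages. Spread the litters and sexes across dosed and undosed groups.

2. Weigh the experimental mice and replace all their food with the 625 mg/kg doxycycline chow. Remove stray pellets from the bedding so that they have a single food source.

3. Continue for seven days, keeping the chow fresh and dry. Check food consumption and body weight to confirm that the animals accept it.

4. Collect and process the lungs from both groups together, and image them with the same settings.

5. Inspect the undosed lungs first. Green cells should be rare. Any background recombination is permanent and can accumulate with age, so these controls should be as old as the dosed animals.

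6. Determine efficiency from the share of PDGFRα-positive cells that are green. If it is low, check food intake, the age of the diet and the genotypes, then consider piloting a longer feeding period.

7. Answer your main question by dividing the number of green, ADRP-positive cells by the total number of green cells. Do the same for SM22α. Report these apart from efficiency, since the makeup of the labeled population does not tell you how completely it was labeled.

8. Summarize the counts per mouse, treating the animal as the replicate. Describe the population as cells that expressed the driver during the week of feeding, plus any progeny.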